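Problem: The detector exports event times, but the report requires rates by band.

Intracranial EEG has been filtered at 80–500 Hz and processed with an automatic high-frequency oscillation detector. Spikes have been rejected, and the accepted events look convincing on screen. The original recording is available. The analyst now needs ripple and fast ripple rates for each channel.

Action: Return to the unfiltered recording and address any line noise. Calculate each event's time-frequency spectrum at its envelope maximum, then find the peak over 60–500 Hz. List peaks under 80 Hz as gamma before dividing the remainder at 250 Hz.

Reason: Brief gamma oscillations extend spectrally into the passband and survive spike screening. Measuring filtered traces, or searching only within the passband, mislabels them as ripples. They can account for around one detection in five, but this estimate is thinly supported, so establish the proportion locally.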